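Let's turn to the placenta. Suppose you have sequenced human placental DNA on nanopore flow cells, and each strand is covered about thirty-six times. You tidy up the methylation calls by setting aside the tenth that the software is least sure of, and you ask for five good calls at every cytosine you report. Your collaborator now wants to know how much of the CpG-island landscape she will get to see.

You'd like to say nearly all of it, since thirty-two is far above five. But the software's doubts keep landing on the same cytosines, and roughly a tenth of island sites can fall out. Those appear to be largely unmethylated, so what remains may look too methylated. We have only slim evidence for that size, so count for yourself. How many island sites had five calls or more before the cleanup and fewer than five after? Divide by all island sites. Repeat for promoters and GC-rich regions, and send her those fractions alongside the ordinary coverage gaps.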